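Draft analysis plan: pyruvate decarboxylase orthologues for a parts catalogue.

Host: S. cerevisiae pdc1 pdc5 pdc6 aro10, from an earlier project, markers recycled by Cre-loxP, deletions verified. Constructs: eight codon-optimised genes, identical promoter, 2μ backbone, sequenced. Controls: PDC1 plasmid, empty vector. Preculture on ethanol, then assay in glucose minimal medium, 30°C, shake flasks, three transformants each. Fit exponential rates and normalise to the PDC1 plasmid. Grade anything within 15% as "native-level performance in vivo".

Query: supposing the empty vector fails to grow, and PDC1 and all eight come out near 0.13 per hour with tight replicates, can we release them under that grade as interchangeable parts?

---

Would a dead empty vector show that the genes work? Yes. This host should not grow on batch glucose without pyruvate decarboxylase, so rescue is good evidence of activity. Sequencing and a shared promoter make construct errors unlikely. Tight replicates argue against erratic copy number.

But is 0.13 per hour native performance? I would expect ordinary laboratory yeast to reach roughly 0.3 to 0.4 in these conditions. The PDC1 reference is well under half that, and normalising to it hides the shortfall.

Why would nine different enzymes land on the same low rate? They could be equivalent, but a shared limit seems likelier. Plasmid burden or marker supply could set it. So could the host. Repeated Cre recycling leaves loxP sites that can recombine and rearrange chromosomes, and verifying the deletions does not exclude damage elsewhere. I can't identify the cause from these data. Under any such ceiling, though, a mediocre enzyme and an excellent one would look alike.

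What would settle it? I would run the Pdc-positive ancestor with the empty vector in the same medium. If it is much faster, I would repeat the comparison in a host and expression setup where PDC1 restores that rate.

I would not release them as native-level or interchangeable, and I am fairly confident of that. The result supports only the grade "restores growth on glucose in this host".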